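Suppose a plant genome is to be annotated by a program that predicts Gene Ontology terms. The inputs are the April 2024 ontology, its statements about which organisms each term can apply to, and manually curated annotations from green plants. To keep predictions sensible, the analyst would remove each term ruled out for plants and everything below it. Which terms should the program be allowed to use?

Curators attach terms to genes, while ontology editors link terms and restrict them by taxon. Let C be the terms curated in plants, and D the barred terms plus their descendants. Deletion preserves every curated annotation only if C ∩ D is empty.

For green plants in this release, it is not empty. Epidermal cell fate specification, curated for Arabidopsis root genes, descends from the barred epidermis development.

So compute C ∩ D first, with and without "regulates" links. If few terms appear, read their sources. Reassign annotations where a plant term fits, exempt biologically sound terms, discard unsupported annotations, and prune the remainder. If many valid annotations appear, allow C, the plant-only terms and all their ancestors instead. Inspect that set, because it admits some animal terms and omits unannotated plant ones.

A student asks, "Whose mistake is this, and does that change what we do?"

That is unsettled. The broad terms might be too animal-centered, or curators might have picked animal terms for plant processes. Deletion loses the annotation either way, so compute the intersection and review it before pruning.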